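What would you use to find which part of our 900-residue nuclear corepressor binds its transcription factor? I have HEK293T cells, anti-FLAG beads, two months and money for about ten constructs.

I'd map it by co-IP with FLAG-tagged fragments, in two rounds. First spend a day on an alignment and an AlphaFold prediction of the pair. Corepressors often bind through short conserved motifs in disordered regions, and a confident predicted contact could save you a round.

Start with five constructs: full length and four fragments of about 260 residues, overlapping by about 50, with boundaries moved to avoid cutting domains. Fragments show what is sufficient and can reveal two independent sites, which single deletions would miss. Put 3xFLAG and an SV40 NLS on all of them, since some will lose the native import signal, and check localization by anti-FLAG staining.

Transfect a 10 cm dish with about 4 µg each of fragment and HA-tagged transcription factor, and harvest at 36 to 48 hours. Lyse in 50 mM Tris pH 7.5, 150 mM NaCl, 0.5% NP-40, 2 mM magnesium chloride and protease inhibitors, with Benzonase to release chromatin-bound protein and reduce DNA bridging. Bind to 20 µl of beads for two hours at 4°C, wash four times and elute with 3xFLAG peptide at 150 µg/ml. Include empty vector, run 2 to 5% input, and judge binding against recovered bait, because fragments express unevenly.

In the second month, use three constructs to narrow the positive region and the last two to delete or mutate the site in the full-length protein. You are aiming for a small piece that binds, plus a stable, nuclear full-length mutant that doesn't. If no fragment binds but full length does, try two larger overlapping pieces instead.

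If the interaction is too weak to survive washing, crosslink the cells with 1 mM DSP for 30 minutes before lysis. To show that binding is direct, follow up with a GST pull-down using purified proteins.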